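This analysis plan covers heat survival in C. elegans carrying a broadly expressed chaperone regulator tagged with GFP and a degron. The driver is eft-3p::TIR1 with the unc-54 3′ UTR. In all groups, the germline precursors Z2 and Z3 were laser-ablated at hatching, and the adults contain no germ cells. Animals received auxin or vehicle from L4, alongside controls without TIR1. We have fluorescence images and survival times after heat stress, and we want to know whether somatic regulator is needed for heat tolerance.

The decisive detail is that these animals had no germ cells when treatment began. In intact worms, this driver can strip a shared protein from the germ line as well as the soma. Assigning a site then requires germ cell measurements and a comparison of germline-only with single-tissue somatic drivers. Reports of that effect are few and laboratories disagree, so anyone extending this work to intact animals should check germline GFP. Here, all the protein available for degradation is somatic, and we will use the standard analysis.

1. We will quantify somatic GFP as (test − background)/(reference − background). Untagged driver animals will supply the background, and tagged animals without TIR1 will supply the reference.
2. We will include vehicle-treated driver animals in this calculation to detect auxin-independent loss.
3. We will compare survival curves between auxin and vehicle groups, using animals without TIR1 to account for auxin's own effects.

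Reduced survival specific to depletion will be reported as a somatic requirement for heat tolerance in germline-ablated animals.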